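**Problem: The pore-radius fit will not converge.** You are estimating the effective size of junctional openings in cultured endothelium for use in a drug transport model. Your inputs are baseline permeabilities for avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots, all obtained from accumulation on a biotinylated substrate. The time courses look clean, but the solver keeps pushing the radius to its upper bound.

**Remedy:** Remove the dots and refit using the proteins. A pore model relates size to permeability only for tracers sharing those pores. These dots apparently travel through cell bodies and can show roughly quadruple avidin's permeability, which the solver tries to explain with enormous gaps. Give them a separate apparent transport term. Evidence across cell types and coatings is thin, so compare your deposits with cell outlines. Diffuse signal sparing nuclei supports the exclusion, and removing the cells will show whether the dots crossed or merely stayed inside.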